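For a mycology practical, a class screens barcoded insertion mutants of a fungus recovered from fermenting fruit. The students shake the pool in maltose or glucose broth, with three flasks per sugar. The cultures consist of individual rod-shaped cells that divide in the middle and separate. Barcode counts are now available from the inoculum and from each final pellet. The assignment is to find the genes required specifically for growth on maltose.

Question 1. When would barcode counts from a fungal broth culture deserve special suspicion?

Answer. They deserve it when the biomass is mycelium. Connected hyphae do not disperse and remix, which may let a few fortunate germlings take over and leave replicates barely correlated. For moulds with uninucleate conidia, the default is then to harvest fresh spores from agar, alongside a matched control medium.

Question 2. Does the class need to change its assay?

Answer. No. These cells separate after dividing, so each mutant's descendants spread throughout the flask. There is no hyphal network, and the pellets are suitable samples of an ordinary competition.

Question 3. How should the students finish the assignment?

Answer. They should convert counts to fractions of each sample's total, take log2 of each barcode's final fraction over its inoculum fraction, and average within genes. After the routine check that flasks agree, they should select genes clearly depleted on maltose compared with both the inoculum and glucose. Candidates with several supporting insertions should be retested individually first.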